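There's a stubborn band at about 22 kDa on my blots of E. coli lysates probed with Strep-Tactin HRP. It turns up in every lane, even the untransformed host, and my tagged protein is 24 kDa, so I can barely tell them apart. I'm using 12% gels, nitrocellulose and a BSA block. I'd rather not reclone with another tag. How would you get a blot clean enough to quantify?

Block with avidin. The band is almost certainly BCCP (AccB), the biotinylated E. coli protein, and avidin masks its biotin without binding the Strep-tag.

1. After blocking and washing, incubate the membrane for 10 to 15 minutes with about 2 µg/mL egg white avidin, then add Strep-Tactin HRP. Don't substitute streptavidin, which binds the tag, and avoid milk, which contains biotin.
2. Check that the band disappears from the untransformed lane, and raise the avidin to 10 µg/mL if it lingers.
3. For quantification, run a dilution series to confirm linearity and normalise to total protein.

If that isn't enough, use an anti-Strep-tag II monoclonal antibody, which recognises your existing tag and ignores biotin.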